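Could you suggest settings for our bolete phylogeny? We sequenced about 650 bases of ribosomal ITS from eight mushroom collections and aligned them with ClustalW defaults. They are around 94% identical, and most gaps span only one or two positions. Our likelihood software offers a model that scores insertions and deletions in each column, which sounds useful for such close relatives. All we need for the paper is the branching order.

Use gaps as missing data for your main tree, expecting only a slight advantage. The extra model benefits from correctly placed gaps, but ClustalW often replaces nearby gaps with mismatches between unrelated bases. The model then treats those bases as relatives. Being 94% identical does not prevent enough of this to wipe out the benefit.

That recommendation has a narrow basis in simulation, so test it if the two settings disagree about your boletes.

Generate families on known trees, with gap lengths like yours. Delete their gap characters and align them with ClustalW defaults, tuning the simulation until the resulting identity and gap fraction match your ITS data. Analyze the original and rebuilt alignments under each setting. Convert the proportions of correct topologies to 100 × (indel − missing) / max(indel, missing), and resample the simulated trees for an interval. Switch only if the rebuilt alignments clearly favor modeling indels.

Should you later need relative branch lengths, reconsider, because the indel model can keep its advantage on that measure.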